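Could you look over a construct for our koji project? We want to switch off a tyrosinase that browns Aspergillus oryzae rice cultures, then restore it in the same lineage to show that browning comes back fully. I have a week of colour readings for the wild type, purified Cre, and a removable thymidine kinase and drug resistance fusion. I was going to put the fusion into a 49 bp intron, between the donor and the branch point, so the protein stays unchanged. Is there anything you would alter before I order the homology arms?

Your intron is only 49 bp long, and excision will leave at least 34 bp of loxP inside it. That can depress gene function substantially even though you have spared the splice signals. You would probably lose browning as intended, then recover it only weakly or late.

I would redesign the arms to meet roughly 7 bp before the start codon, once you have verified that codon. Delete nothing. The cassette can shut the gene down there too, and the leftover sequence tends to be far better tolerated. Keep the loxP sites in direct repeat, strip out spare cloning bases, and make sure the scar creates no start codon.

Purify a correctly targeted strain and confirm that browning is lost. Treat protoplasts with Cre and select on fluorodeoxyuridine, including a sample without enzyme. Genotype with two flanking primers and one cassette primer, looking for wild-type length plus the scar and no cassette band.

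Little has been tested, and labs disagree, so your gene could behave differently. Inoculate several excisants, their disrupted parent and wild type equally, and compare both the start and the depth of browning.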